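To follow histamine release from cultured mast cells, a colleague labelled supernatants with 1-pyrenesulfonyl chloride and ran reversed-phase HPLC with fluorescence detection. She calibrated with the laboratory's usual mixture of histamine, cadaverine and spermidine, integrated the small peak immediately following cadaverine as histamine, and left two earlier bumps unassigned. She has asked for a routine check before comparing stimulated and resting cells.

Those bumps may be histamine too. Unlike linear polyamines, which yield one peak each, it can yield three distant excimer-emitting peaks, all with the mass of the fully, doubly labelled product. Measuring only the last wastes signal and distorts the comparison if their proportions change.

She should chromatograph a histamine-only dilution series and a reagent blank, examining each run from start to finish. Every concentration-dependent peak with excimer emission belongs in the histamine sum, for both standards and supernatants. Her mixed calibrant also needs a resolution of 1.5 or better between cadaverine and the histamine peak behind it.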